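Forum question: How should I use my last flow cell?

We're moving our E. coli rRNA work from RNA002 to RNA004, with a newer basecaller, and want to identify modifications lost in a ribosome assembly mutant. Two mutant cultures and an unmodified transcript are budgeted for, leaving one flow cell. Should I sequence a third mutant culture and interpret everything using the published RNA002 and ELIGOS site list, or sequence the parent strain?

Best answer:

You're proposing to read negative results from one measuring system using expectations built on another. What a system overlooks can be peculiar to individual targets, and if nobody can explain those gaps, nobody can say whether they'll survive a change of equipment. Replication won't expose them, because a blind spot repeats just as faithfully as a real absence.

With RNA002 and ELIGOS, wild type normally lacks calls at the three m5C sites, m4Cm1402 and 23S m6A1618, yet shows 23S m6A2030. So even identical chemistry doesn't guarantee equal visibility. The cause is unknown, and reports from different labs are mixed. Your new setup might shift the pattern either way. A newly invisible site would look like an assembly defect, while a newly visible one would be ignored even if your mutant had lost it.

Sequence the parent, with the same extraction, library preparation and software versions. Tune your thresholds on its known modifications and record which individual sites it shows, allowing about five nucleotides each way. Where both strains are blank, or coverage is poor, write "undetermined". Where only the mutant is blank, check whether its error rate has dropped towards the transcript's, and confirm with a site-specific assay. A2030 points to RlmJ only if your own parent run detects it.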